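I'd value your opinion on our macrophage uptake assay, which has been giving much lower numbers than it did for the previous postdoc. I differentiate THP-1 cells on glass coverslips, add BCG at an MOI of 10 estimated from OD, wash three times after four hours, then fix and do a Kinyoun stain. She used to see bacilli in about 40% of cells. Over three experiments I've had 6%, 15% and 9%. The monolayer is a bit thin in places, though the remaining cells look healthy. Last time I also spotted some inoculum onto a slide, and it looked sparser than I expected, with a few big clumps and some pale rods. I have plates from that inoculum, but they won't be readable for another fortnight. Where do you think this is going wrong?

My best bet is that your effective MOI is well below 10. OD is unreliable for clumpy BCG, and clumps deliver most of the bacilli to a few cells. In order of likelihood, I'd address these:

1. The inoculum is clumped or past its best. Use mid-log culture (OD600 about 0.5 to 0.8) grown with 0.05% Tween 80. Disperse it by bath sonication or vortexing with glass beads, spin at about 100 g for five minutes, and count the supernatant in a chamber.
2. Kinyoun is missing bacilli, given the pale rods. Stain duplicate spots with Kinyoun and hot ZN or auramine, and switch if you see more. If both are weak, thaw fresh stock.
3. The THP-1 cells are poorly differentiated or washing off. Compare density before and after washing, use low-passage cells, and match her PMA and rest times.

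Do the chamber count and stain comparison first, as they take an afternoon. Trust the count over a sparse spot, since heat-fixed broth smears wash off easily. If spots in albumin-containing broth won't stay on, follow heat with at least four hours of cabinet UV-C to make the albumin adhesive. Keep an unexposed duplicate, as UV can weaken acid-fastness.

Then compare your current and dispersed preparations at MOIs of 10 and 30. If uptake stays low, check whether she used human or non-heat-inactivated serum, since opsonisation boosts uptake.

I wouldn't wait for the plates. Each clump gives one colony, so a low count won't distinguish clumping from poor viability.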